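"Pain fell, so microglia were responsible" is too quick a reading of mice depleted through the marker CX3CR1. Pain-promoting macrophages in sensory ganglia bear that marker and die too. Until they repopulate, the experiment cannot separate the two contributions.

"MPP8 binding rose, so there is more HUSH" fails likewise. MPP8 belongs to that gene-silencing complex but has other partners, and can accumulate at sites that HUSH is leaving. Each inference treats a shared feature as proof of identity.

**Exercise**

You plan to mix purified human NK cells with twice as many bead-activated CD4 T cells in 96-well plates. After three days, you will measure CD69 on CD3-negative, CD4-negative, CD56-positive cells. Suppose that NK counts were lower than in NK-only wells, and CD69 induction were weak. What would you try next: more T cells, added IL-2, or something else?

**Solution**

Both numbers depend on markers belonging to just one population, which may stop being true when conditions change. Like CX3CR1 and MPP8, CD3 and CD4 are being read as unique signatures. NK cells bearing them would be filed as T cells, mimicking poor survival and probably hiding activation.

Co-cultured NK cells do take up CD3, in about 6–40% of cells, and most can be CD4-dim by day three. Unlike the microglial case, there is no established waiting period that solves this, so record identity at the start, before changing the culture.

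Verify NK purity. Label with 5 µM CFSE for 10–15 minutes at room temperature, quench, wash, and divide the batch between NK-only and mixed wells. Harvest with EDTA and pipetting to break up pairs. Gate live, CFSE-positive singlets, checking that unlabelled T-only wells leave this gate nearly empty. Confirm CD56, and measure counts and CD69 without excluding CD3-positive or CD4-dim cells.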